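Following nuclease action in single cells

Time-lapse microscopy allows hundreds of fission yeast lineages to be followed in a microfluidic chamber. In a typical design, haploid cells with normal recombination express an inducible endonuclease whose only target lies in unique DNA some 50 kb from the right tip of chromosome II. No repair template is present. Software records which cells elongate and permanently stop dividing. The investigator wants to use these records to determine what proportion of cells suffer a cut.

Lasting arrest appears when a break stays unrepaired or removes something essential. A break near a dispensable tip may do neither. The outer fragment is lost, and the remaining end is degraded until it exposes a repeat, which may lie around 20 kb inward. Recombination with a similarly oriented copy at another end restores a telomere. Nearly all cells can recover, with only weak, brief checkpoint activation and no target left. Counting arrested lineages then misses most cuts.

To use arrest, relocate the target to an internal position such as lys1, with essential genes on either side and no nearby flanking direct repeats. Confirm with active and inactive enzymes that arrest accompanies cutting, measured early by qPCR across the site against an uncut locus.

Otherwise, put a marker between the target and the telomere. Induce without selecting for it, recover colonies on noninducing medium, replica-plate, and calculate the fraction losing it above background. Use PCR to exclude silencing. Evidence for this readout is thin, so compare it with the qPCR, and do not assume rescue on chromosome III or in recombination mutants.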